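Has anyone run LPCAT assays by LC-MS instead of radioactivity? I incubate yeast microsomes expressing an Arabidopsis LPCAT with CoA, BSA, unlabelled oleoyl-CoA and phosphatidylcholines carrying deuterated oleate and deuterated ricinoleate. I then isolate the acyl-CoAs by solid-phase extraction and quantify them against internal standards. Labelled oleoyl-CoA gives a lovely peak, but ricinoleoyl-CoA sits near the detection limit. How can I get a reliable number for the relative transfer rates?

Best answer: Most people would concentrate the sample or retune the source, but the missing ester was probably destroyed before extraction. Yeast thioesterases hydrolyse ricinoleoyl-CoA quickly, and BSA protects only your oleoyl product. The unlabelled pool won't prevent this.

Extract the whole reaction and quantify deuterated free fatty acids in the organic phase too, with their own standards. For each group, transfer equals moles of acyl-CoA plus moles of free acid, minus the empty-vector total. To exclude phospholipases, confirm that scavenging CoA with excess DTNB reduces both products to traces.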